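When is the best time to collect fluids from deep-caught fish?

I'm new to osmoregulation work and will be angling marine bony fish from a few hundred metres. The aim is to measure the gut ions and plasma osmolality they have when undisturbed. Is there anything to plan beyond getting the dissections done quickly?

Let most fish recover in aerated seawater at habitat temperature before sampling. Minutes of upward dragging can apparently drive seawater into the intestine, swim bladder or not. Anterior Na⁺, Cl⁻ and osmolality climb and Mg²⁺ drops, mimicking progressive absorption before you can start dissecting.

Allow about nine days to several weeks, with the last four free of feeding and handling. The minimum isn't established, so check that successive sampling dates agree. Use those fish for resting estimates, and dissect a few on landing as a capture-affected comparison.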